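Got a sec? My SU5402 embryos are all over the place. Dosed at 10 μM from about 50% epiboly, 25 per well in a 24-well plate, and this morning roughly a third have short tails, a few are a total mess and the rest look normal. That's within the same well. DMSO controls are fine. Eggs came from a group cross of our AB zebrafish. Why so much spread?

My best bet is mixed stages at dosing. Group crosses can spawn over an hour or more, and the response to FGF inhibition changes quickly around gastrulation, so younger embryos get hit harder. I'd tackle these in order:

- Tighten the staging. Collect eggs in 15 minute windows, discard irregular cleavers, and select embryos individually at 50% epiboly just before dosing.
- Even out the exposure. Twenty-five is crowded, and stock pipetted into the well gives the nearest embryos a concentrated hit. Premix the drug in warm E3 and use ten per mL, spread out and gently rocking.
- Check whether the dose is borderline, which magnifies small differences. Compare 10, 20 and 30 μM from a fresh aliquot, under foil and with matched DMSO.
- Separate the parents. Egg quality and sensitivity vary between AB clutches, so use three single pairs and keep their eggs apart.

Run that dose series on each clutch. If 10 μM now looks uniform within wells, compare clutches: agreement points to staging or mixing, and disagreement points to the parents. If only higher doses give uniform short tails, you were near threshold.

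Also fix a few after two hours for an etv4 (pea3) or dusp6 in situ, which reads FGF inhibition more directly than tails do. If that still varies, dechorionate before dosing and use agarose-coated wells.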